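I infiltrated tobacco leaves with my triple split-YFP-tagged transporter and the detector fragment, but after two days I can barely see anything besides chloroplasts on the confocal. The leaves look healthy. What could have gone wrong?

My best bet is that the two fragments are on opposite sides of a membrane. A cytosolic detector cannot reach a tag facing the apoplast, vacuole or ER lumen. In order, I would consider these causes:

1. The tag is inaccessible. Check the predicted topology with DeepTMHMM and move the tag to a cytosolic end. Sending the detector to the apoplast or vacuole rarely helps, because acid quenches YFP. An inner chloroplast envelope transporter may need a stromal detector.

2. Expression is low. Both constructs must reach the same cell, so mix fresh cultures at a final OD600 of about 0.3 each, plus a p19 strain at 0.1. Incubate for two to three hours in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Use four- to five-week-old N. benthamiana and image on days three and four.

3. The pair complements poorly. Three tags do not guarantee triple brightness. Confirm that your detector is the matching 1-10 fragment, since BiFC halves are split elsewhere, and try GFP1-10 if your tag is the standard strand 11.

4. The settings are hiding a faint signal. Excite at 514 nm, collect at about 520 to 550 nm, and record chlorophyll separately above 650 nm. Open the pinhole to 2 Airy units and focus on the lower epidermis, since a field packed with chloroplasts usually means you are in the mesophyll.

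To separate these in one round, infiltrate four patches on the same leaf: your current pair, detector with a soluble cytosolic protein carrying the same tag, transporter fused to intact YFP, and detector alone for background.

If the soluble control and intact fusion both glow, suspect tag access. If only the soluble control glows, suspect transporter expression or an acidic tag location. If only the intact fusion glows, suspect the detector or pairing. If everything is dark, revisit infiltration and settings.

If you only need localization, a direct mCitrine or GFP fusion is the simplest fallback.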